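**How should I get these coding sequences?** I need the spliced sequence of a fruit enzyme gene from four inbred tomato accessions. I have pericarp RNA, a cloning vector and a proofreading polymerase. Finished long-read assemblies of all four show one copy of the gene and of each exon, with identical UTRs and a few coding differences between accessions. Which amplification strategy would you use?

**Best answer.** Most people would worry about PCR errors, but your proofreading enzyme will keep those rare enough for a clone consensus to remove them.

The subtler question is whether the copied material represents the starting material. It can fail to when templates in one tube amplify at different rates. With plant cDNA, duplicated first exons bearing different 5′ UTRs can compete in this way, leaving the primer to pick the majority sequence.

That requires rival copies, and your assemblies exclude them. Each accession has one first exon, and the primer sites are the same throughout.

Use the ordinary method. Design one forward primer in the 5′ UTR and one reverse primer in the 3′ UTR, amplify each accession, clone the product and take the consensus of several clones.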